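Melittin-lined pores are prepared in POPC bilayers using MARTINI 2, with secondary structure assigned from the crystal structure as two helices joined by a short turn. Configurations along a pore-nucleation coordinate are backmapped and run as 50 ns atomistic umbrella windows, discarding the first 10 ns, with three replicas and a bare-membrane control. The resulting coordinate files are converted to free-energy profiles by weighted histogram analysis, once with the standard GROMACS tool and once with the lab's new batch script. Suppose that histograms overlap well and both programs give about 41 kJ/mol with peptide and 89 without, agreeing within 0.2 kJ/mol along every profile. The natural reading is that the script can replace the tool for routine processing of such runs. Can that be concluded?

The claim is that two programs turn the same files into the same profile, so let's see where those numbers could go astray. Upstream, MARTINI holds melittin in its assigned secondary structure, and 50 ns may not erase that starting bias or relax the pore. That could make 41 kJ/mol wrong for a real membrane, but both programs inherit the same trajectories, so it has no bearing on whether one can replace the other.

Next the files are read, trimmed and paired with their umbrella centres and force constants. A dropped window or a misassigned centre should distort part of the curve, which matching barrier heights alone might hide. But you have agreement along every profile. Could the script be keeping the first 10 ns? Freshly backmapped windows should drift early on, so that would be expected to show, and any trimming difference here has cost no more than 0.2 kJ/mol.

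Then the biases are removed and the histograms joined. Confusing units or losing the half in the harmonic potential would give gross discrepancies. Even a 1% scale error would move 89 kJ/mol by about 0.9, well beyond what you see. Stopping the iteration too early would leave errors accumulating across windows, and the full curves would expose those too.

Finally, the batch has to put each result under the right name. Mixing peptide and bare-membrane runs couldn't go unnoticed when they differ by 48 kJ/mol, and the agreement holds across replicas. The remaining difference is less than a tenth of the thermal energy, too small to affect any interpretation. Poorly overlapping windows might separate the programs, but such data would need more sampling whichever one you used.

So yes, the conclusion holds. Go ahead and use the script for routine free-energy profiles from runs like these.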